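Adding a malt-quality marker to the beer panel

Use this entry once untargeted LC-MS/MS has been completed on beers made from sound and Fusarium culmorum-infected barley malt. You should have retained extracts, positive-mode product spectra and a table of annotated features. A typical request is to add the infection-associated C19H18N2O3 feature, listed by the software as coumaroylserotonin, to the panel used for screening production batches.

1. Read the acyl ion from the beer's spectrum before anything else. Expect this feature, m/z 323.140, to give 131.050 (cinnamoyl). Coumaroylserotonin gives 147.044, so an assay tuned on it may see nothing.

2. Subtract that ion from the precursor. A remainder of 192.090, against 176.095 for serotonin, puts the extra oxygen on the amine. Formula, overall spectral likeness and a parallel rise in serotonin cannot establish this.

3. Tune 323.1 → 131.05 using infected-beer extract, because it contains the actual analyte. Assess 103.05 and 77.04 as qualifiers, and monitor 147.04 during development to recognize the coumaroyl isomer.

4. Search slightly later for 307.144, tentatively cinnamoylserotonin, since related amides share the acyl fragments.

5. Spike in authentic coumaroylserotonin. A second peak with a different acyl ion disproves the software's label.

6. Verify coelution with the original feature and elevation over control beer, so that you know you are following the marker.

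7. Record relative responses as "putative oxygenated cinnamoyl-serotonin derivative", because the amine is unconfirmed. Repeat step 1 for new matrices, as the evidence is narrow and genuine coumaroylserotonin may occur.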